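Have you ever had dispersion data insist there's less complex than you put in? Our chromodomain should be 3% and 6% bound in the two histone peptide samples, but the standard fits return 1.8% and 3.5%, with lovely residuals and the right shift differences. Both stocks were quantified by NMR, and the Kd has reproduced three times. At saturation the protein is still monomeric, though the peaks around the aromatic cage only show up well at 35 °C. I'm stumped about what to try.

That pattern most likely means the bound state has a much higher R2 than the free. Cage peaks that need warming suggest motion within the complex, perhaps of the cage or methyllysine. Standard fits assume equal R2 values and compensate by lowering the population, while residuals and shifts still look right.

1. Refit using the Bloch-McConnell equations and two fields, with populations fixed at 3% and 6% and both R2 values floating per residue and field. It should fit at least as well, preserve the shifts and put large bound R2 values around the cage.

2. Those values can also absorb concentration errors, so check with CPMG on the saturated sample, at your original temperature and at 35 °C. Then double the peptide and repeat. Unchanged dispersion belongs to the complex.

3. If extra peptide sharpens the cage peaks, residual free protein was broadening them. The shortfall could then be peptide that NMR counts but that binds poorly, such as an undermethylated fraction. Check by MS and ITC stoichiometry, and repurify if needed.

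4. Run the apo protein too, because an empty cage can have its own exchange. If it disperses, model that or omit those residues.

If the refit holds, use your measured Kd to get koff = (1 − pB)kex and kon = koff/Kd, repeating across the Kd and concentration uncertainties. Report the standard fit's koff too. Characterising the bound motion itself needs more data and at least three states. If it is too fast for CPMG, try R1rho; if you suspect a slower step, try CEST.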